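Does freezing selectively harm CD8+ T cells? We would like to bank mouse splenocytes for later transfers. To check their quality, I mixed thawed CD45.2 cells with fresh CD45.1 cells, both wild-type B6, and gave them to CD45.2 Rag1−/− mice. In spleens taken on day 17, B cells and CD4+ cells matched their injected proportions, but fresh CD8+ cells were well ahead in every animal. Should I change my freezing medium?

Keep your medium for now. Even without freezing, CD45.1 CD8+ cells can win two- to tenfold in these hosts while B and CD4+ cells remain even. The evidence is limited, so check with your own mice. Repeat the transfer alongside a fresh CD45.2 versus fresh CD45.1 group, matching donors, hosts, sex, dose and harvest day. For each mouse, divide the final CD8+ CD45.2/CD45.1 ratio by the injected ratio and take log2. Subtract the all-fresh group's mean from the thawed group's mean. Only that difference, with its confidence interval, estimates what freezing did.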